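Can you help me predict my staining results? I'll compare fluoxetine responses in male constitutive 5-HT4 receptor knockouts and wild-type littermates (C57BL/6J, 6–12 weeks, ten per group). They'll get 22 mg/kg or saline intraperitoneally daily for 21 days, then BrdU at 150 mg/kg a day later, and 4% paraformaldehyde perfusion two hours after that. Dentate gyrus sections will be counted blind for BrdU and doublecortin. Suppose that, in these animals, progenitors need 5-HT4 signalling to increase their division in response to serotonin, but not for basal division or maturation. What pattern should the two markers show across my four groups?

A two-hour BrdU pulse labels cells in S phase, so it reports proliferation in the subgranular zone. Doublecortin marks neuroblasts and immature neurons for roughly two to three weeks, so it reflects production accumulated over much of your treatment. The one-day gap before BrdU should not erase the response, because active norfluoxetine persists and the effects of chronic treatment subside gradually.

In wild types, fluoxetine raises extracellular serotonin, which increases division through 5-HT4. Twenty-one days allows some of those extra daughters to enter the doublecortin pool. Knockouts still experience the serotonin rise, but their progenitors cannot respond by dividing more. Since basal division and maturation don't need the receptor, its lifelong absence should leave their baseline counts intact.

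For both markers, expect a genotype-by-treatment interaction, although the fold changes need not match. BrdU and doublecortin counts should be elevated only in fluoxetine-treated wild types, with saline wild types, saline knockouts and fluoxetine knockouts all at about the same baseline.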